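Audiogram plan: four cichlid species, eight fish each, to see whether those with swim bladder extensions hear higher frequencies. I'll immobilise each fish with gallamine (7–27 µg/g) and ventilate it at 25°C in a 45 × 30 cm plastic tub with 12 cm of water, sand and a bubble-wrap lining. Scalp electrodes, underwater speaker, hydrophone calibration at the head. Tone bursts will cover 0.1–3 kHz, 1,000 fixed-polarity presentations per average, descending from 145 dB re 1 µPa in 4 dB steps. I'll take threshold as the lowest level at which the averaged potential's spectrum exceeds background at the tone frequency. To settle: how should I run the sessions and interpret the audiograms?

The threshold rule depends on what else could produce a peak at the tone frequency. An underwater speaker can couple electrically into the electrodes and vibrate them. With fixed polarity, this artefact repeats identically, so 1,000 averages preserve it while reducing random noise about thirtyfold. Evoked potentials are only around a microvolt, so very little pickup is needed. It would matter most at high frequencies, where poorly hearing species could appear to respond up to 3 kHz. Moreover, oppositely oriented hair cells put much of a fish's true response at twice the tone frequency, which this rule ignores.

A lesser concern is that pressure in a shallow tub does not predict particle motion, which dominates low-frequency hearing. This limits absolute thresholds, but a fixed fish position should preserve a useful comparison.

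As planned, the audiograms could well trace the equipment's pickup threshold and conceal species differences. Instead, collect 500 presentations at each polarity and average them together, cancelling linear artefact while retaining the onset response and doubled-frequency component. Define threshold from a repeatable waveform with physiological latency or the peak at twice the tone frequency. Run a dead fish through the same series, including 145 dB, and check the hydrophone spectrum for second-harmonic distortion, which alternation will not cancel. Report absent responses as thresholds above the maximum tested. Lower high-frequency thresholds that survive these checks in species with extensions would support an association between extensions and improved hearing.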